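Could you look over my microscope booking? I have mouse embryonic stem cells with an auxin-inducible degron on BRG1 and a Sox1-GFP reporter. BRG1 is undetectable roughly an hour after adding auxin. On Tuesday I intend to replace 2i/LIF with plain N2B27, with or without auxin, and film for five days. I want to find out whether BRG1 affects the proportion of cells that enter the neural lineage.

Keep the booking, but start auxin on Monday. An hour to clear BRG1 tells you little about when its influence ends. With Tuesday dosing, leftover protein or the chromatin it maintained could carry cells through their first response, and an unchanged movie would prove little.

1. Give your main wells auxin for 24 hours in 2i/LIF, then throughout filming. Treat vehicle wells and auxin-exposed untagged cells on the same schedule.
2. On Tuesday, check sister wells for BRG1 loss, survival, OCT4 and NANOG. Mouse stem cells depend on BRG1 for self-renewal, so test a shorter lead if they deteriorate. The best lead for your line is unknown.
3. In other wells, begin auxin on Tuesday, Wednesday, Thursday or Friday and leave it on.
4. Separately, begin on Monday and rinse it out on each of those days, blotting for BRG1's return.
5. Compare GFP-positive fractions at the same final frame, then stain for alternative fates.

The delayed additions tell you when depletion must start, and the rinses tell you when it can stop.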